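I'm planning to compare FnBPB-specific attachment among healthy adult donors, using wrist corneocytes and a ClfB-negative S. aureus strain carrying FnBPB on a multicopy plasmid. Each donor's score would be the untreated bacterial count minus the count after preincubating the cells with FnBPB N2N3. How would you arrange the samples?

Change the blocker first, because your score could read zero despite real binding. For one such strain at least, FnBPB N2N3 does not measurably reduce adherence to healthy corneocytes and reportedly causes clumping, so a failed block is inconclusive. ClfB N2N3, which shares the ligand loricrin, does reduce adherence.

Divide each donor's strip among no protein, 6 µM ClfB N2N3 and 6 µM nonbinding ClfA N2N3. Include an adhesin-negative strain and count blind. Provided ClfB inhibits and ClfA does not, compare donors on their untreated minus ClfB-treated counts.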